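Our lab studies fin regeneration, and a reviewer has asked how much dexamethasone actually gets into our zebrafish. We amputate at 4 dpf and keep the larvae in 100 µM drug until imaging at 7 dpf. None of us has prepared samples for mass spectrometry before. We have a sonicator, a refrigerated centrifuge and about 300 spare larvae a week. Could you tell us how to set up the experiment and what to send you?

Repeat your exact exposure and send us frozen, intact larvae for LC-MS/MS, so you needn't extract anything.

- Collect five pools of 20 amputated, treated larvae at 7 dpf, covering three clutches.
- Include five vehicle pools for blanks and calibration, plus three pools dipped in drug for seconds to estimate surface carryover. That totals 260 larvae.
- Rinse three times in ice-cold medium using a strainer, within two minutes. Count into tubes, remove all liquid, snap-freeze and store at −80 °C.
- Ship on dry ice with 0.5 mL each of starting bath, final bath and last rinse, plus some drug stock.

Internal levels can peak early and fall in a constant bath, though not consistently across drugs or labs. Check the following week with three pools each at 1, 8 and 24 hours.

Before collecting, tell us whether you use dexamethasone or its phosphate. Results will be in pmol per whole larva, rather than fin concentration.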